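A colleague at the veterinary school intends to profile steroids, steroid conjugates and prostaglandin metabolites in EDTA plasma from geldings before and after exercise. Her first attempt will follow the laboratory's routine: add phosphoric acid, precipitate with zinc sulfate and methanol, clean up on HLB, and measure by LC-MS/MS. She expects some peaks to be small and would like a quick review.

Each peak comes from whatever analyte survives precipitation and cleanup. In spiked, charcoal-stripped plasma, less survives after phosphoric acid and more after brief proteinase K digestion. For endogenous hormones in horses the benefit is unsettled, so treat digestion as her starting point.

She should omit the acid, shake 250 µL plasma with 5 µL each of proteinase K (20 mg/mL) and 0.25 M calcium chloride for 15 minutes at 37 °C, precipitate, and load at about 25% methanol. Have her run one pool in triplicate with and without enzyme, matching calcium and warming, and keep the enzyme if raw peak areas rise, as they should if the benefit carries over.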